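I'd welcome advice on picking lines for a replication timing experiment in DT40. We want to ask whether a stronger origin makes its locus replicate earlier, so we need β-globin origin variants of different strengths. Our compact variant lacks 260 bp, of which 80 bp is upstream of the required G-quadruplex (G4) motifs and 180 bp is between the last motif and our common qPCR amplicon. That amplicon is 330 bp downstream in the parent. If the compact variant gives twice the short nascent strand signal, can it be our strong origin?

That reading would not establish it as stronger. Your amplicon lies 150 bp from the last required G4 in the compact variant and 330 bp from it in the parent. In DT40, a shortened β-globin origin reads about twice as high at the nearer position as at the original spacing. You could spend the timing experiment comparing two origins of similar strength.

Confirm both distances on the construct sequences, counting 3′ along the G-rich strand with consistent landmarks. Then place a new amplicon about 180 bp further into the compact variant's flank. Don't move it by the full 260 bp, because the upstream portion has no bearing on this distance.

Calibrate each pair on genomic DNA from the corresponding line, so that efficiency differences cannot imitate a position effect. Then compare the origins with both amplicons near 330 bp.

Expect most of the excess to go, and don't treat a small remainder as an established gain. Assign strengths from these measurements, and if the two read alike, find another variant for the timing work.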